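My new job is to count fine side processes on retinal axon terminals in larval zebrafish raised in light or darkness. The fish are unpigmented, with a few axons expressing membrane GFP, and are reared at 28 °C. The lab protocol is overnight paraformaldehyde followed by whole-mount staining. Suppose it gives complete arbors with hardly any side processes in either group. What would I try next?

I'd be relying on the sturdy parts of a specimen to vouch for the fragile ones. They can't, because a preparation may hold the framework together while the thinnest extensions disappear, probably through poor stabilisation of their membranes. In these fish, that would leave both groups looking smooth, and I might wrongly dismiss an effect of visual experience.

I know that this loss occurs in adult fly s-LNv terminals, whose many filopodia have to be counted in fresh, unfixed brains. Whether zebrafish axons suffer it is something I need to test. I won't assume that stronger fixative would help.

My next step would be to anaesthetise larvae, mount them in low-melting agarose and image GFP directly with fast, dim scans. Rearing temperature and reporter must stay matched, as they might alter remodelling. I'd then fix those larvae immediately, find the same arbors, and divide fixed by live counts separately for each rearing condition. Ratios well below one would implicate the preparation, and I'd do the whole comparison in living fish.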